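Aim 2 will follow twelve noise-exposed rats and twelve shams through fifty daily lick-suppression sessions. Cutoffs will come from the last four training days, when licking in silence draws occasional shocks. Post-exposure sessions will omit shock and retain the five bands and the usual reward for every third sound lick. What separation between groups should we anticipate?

The aim calibrates a learned response under one set of consequences and reads it under another. Once an error stops costing anything, animals gradually stop avoiding it, treated or not.

I therefore anticipate poor separation by your criterion. Shams will resume licking in silence and exceed cutoffs that only shock had kept low. With both groups scoring positive, a real effect of noise could be dismissed.

I recommend running the final training schedule unchanged on all fifty days, in both groups. Keep each rat's minimum effective one-second shock, withheld for the first two seconds of silence and applied to half of silent licks at most. Allow two shocks per preceding band and ten per session. This is enough to hold shams within the cutoff, yet light enough for tinnitus-like licking to persist in a subset of exposed rats.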